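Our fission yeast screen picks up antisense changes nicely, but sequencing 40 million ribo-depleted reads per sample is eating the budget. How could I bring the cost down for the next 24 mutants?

I'd cut the depth to about 10 million reads per sample, which is often enough for a transcriptome as small as that of S. pombe. You can test this for free by subsampling your existing data to 5, 10, 15 and 20 million reads and rerunning the analysis. Choose the lowest depth that recovers the antisense changes you care about, judging by a mutant with a modest phenotype.

Then pool everything on one run with unique dual indexes. Single-end reads of 75 bases are sufficient, though a shared paired-end lane can be cheaper, so get both quotes. Two biological replicates per mutant will do for screening, with three or four wild types prepared alongside. Keep the leftover libraries so you can sequence hits more deeply.

At that depth, preparation may become your largest cost. Try half-volume library reactions on a known mutant, or replace the depletion kit with RNase H and oligos against pombe rRNA if more screens will follow.

Stranded poly(A) or 3′ end libraries can be cheaper still and suit a rough first pass. However, they miss poorly adenylated antisense RNAs and can mislead in exosome or polyadenylation mutants, so I'd keep the ribo-depletion that already works for you.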